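A mutation said to remove a function may leave enough to mislead. Flies with a classic "null" deletion in the engulfment receptor Draper prune their neurons almost normally, suggesting a second receptor. Yet some protein remains, and a true null consistently disrupts pruning. Whenever a remnant is assumed absent, its work gets assigned elsewhere.

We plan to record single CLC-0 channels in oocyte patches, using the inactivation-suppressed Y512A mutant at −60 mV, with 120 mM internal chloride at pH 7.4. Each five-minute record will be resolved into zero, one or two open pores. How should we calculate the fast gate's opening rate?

Y512A, like the deletion, is being trusted as a zero. Any surviving inactivation, in which the slow gate shuts both pores, will be assigned to the fast gate, lowering its apparent opening rate.

Under these conditions Y512A does inactivate, about once a second, and closures under 200 ms blend with the longest fast ones. C212S is much cleaner, but unlike leftover protein, this remnant can also be largely removed during analysis. Fit the fast time constant of the zero-current dwells, and discard events longer than five times that value, about 50 ms, with their entries and exits. Then divide the remaining openings by 2T₀ + T₁, where T₀ and T₁ are the retained times with zero and one pore open.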